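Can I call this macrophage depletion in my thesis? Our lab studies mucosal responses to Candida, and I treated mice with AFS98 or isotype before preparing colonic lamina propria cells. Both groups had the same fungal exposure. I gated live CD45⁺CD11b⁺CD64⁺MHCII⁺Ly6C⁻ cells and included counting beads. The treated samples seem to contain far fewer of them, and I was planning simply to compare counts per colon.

Yes, provided the counts bear it out. That reading causes trouble in acutely infected tongue, where Langerin⁺ dendritic cells are CD64-high and disappear after brief blockade while macrophage-like cells persist. You sampled colonic lamina propria, where your gate is well established for macrophages and their dependence on CSF1R is well known.

Multiply gated events by beads added over beads acquired, and divide by the fraction of the colon sample stained. Compare the groups with each mouse as one replicate, and report the reduction, with a confidence interval, as macrophage depletion.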